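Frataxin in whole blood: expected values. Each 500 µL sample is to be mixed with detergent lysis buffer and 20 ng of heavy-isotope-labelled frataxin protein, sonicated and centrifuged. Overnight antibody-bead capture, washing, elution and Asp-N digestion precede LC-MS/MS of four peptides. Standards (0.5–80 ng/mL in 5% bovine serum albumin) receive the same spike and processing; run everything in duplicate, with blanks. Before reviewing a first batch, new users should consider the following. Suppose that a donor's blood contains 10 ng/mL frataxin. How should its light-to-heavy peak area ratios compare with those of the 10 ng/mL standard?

Start with the amounts in each tube. A 500 µL sample at 10 ng/mL contains 5 ng of frataxin and receives 20 ng of heavy protein. The same volume of the 10 ng/mL standard contains the same amounts, so both begin at a light-to-heavy ratio of about 0.25.

Blood is a much harsher matrix than 5% albumin, and it may well reduce antibody capture, slow digestion or suppress ionisation. To bias the ratio, though, it must treat light and heavy frataxin differently. Your internal standard is a whole protein added at lysis, so it shares the centrifugation, capture, washing, elution and digestion, and its peptides enter the ion source with their light counterparts. Even a halving of recovery would halve both peaks and leave the ratio unchanged. Endogenous protein would have to remain trapped in cells to escape this correction, and little of a small, soluble protein should do so after detergent and sonication.

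One peptide-specific point is that red cells contain a frataxin isoform with a different N-terminus from the mature mitochondrial protein. If one of your four peptides covers that end, it will report only its own form and could read well below the total. Peptides shared by both forms are unaffected, provided the antibody captures both, so use those for total frataxin.

You should expect the donor's ratios to match those of the 10 ng/mL standard, peptide for peptide across the shared sequence, at roughly 0.25 and within ordinary assay scatter of perhaps 10–15%. The exact value depends on the spike's true concentration and isotopic purity, which the calibration accounts for. Absolute peak areas may be lower in blood, but that alone is no reason to reject the batch. The donor should read back at about 10 ng/mL, and spiked blanks should show heavy peaks with negligible light signal.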